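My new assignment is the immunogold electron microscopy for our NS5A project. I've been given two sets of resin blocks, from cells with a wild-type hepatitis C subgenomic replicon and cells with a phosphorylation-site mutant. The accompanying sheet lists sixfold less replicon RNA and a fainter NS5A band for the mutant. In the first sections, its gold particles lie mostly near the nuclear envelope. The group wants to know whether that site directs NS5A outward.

Sharper images can't tell me whether every struggling replicon looks like this. I'll request new blocks, prepared together: wild type, our mutant and two mutants from a functionally separate region, with RNA and NS5A equally reduced at fixation. Then I'll compare gold-to-envelope distances per cell. If those controls keep the wild-type spread, poor replication alone won't explain ours. If they lose it, specificity stays unproven. Plasmid-expressing cells might label more easily, but normal or clustered, they'd need replicon confirmation. Since laboratories report conflicting patterns, I'll check ours in independent preparations.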